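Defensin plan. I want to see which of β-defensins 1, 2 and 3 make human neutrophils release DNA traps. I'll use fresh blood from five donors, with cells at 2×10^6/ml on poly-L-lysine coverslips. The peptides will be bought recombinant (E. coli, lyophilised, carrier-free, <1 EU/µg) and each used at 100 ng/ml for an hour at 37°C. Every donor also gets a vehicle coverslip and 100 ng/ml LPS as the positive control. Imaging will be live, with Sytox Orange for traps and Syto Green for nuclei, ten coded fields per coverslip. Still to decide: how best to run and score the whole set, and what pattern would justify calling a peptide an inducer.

Besides peptide, the treated coverslips receive bacterial contaminants that vehicle lacks, so endotoxin would not cancel. However, 100 ng/ml at under 1 EU/µg gives less than 0.1 EU/ml, roughly 0.01 ng/ml LPS. That is about ten thousand times below the positive control and very unlikely to release traps within an hour.

Poly-L-lysine and handling can activate neutrophils, but this background is shared if settling and imaging times match. Starts should be staggered and treatment order rotated. Since LPS itself can give a modest response at one hour, an extra ionomycin coverslip would help interpret a donor in whom nothing responds.

Membrane damage would not cancel either, because Sytox Orange also stains dead cells. Substantial defensin toxicity is unlikely at roughly 20 to 25 nM, and morphology separates compact dead nuclei from traps.

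The plan can proceed, with all conditions run together for each donor, identical medium and dyes, gentle additions and preselected field positions. Score trap-releasing cells as a percentage of all cells, counting only Sytox-positive strands or clouds extending beyond the cell outline, and tally compact positive nuclei separately. Pool the ten fields into one value per donor and condition. A peptide is an inducer if it consistently exceeds its paired vehicle across the five donors, with an interval excluding zero after allowing for three comparisons. It need not match LPS. DNase sensitivity and elastase or myeloperoxidase staining would confirm the structures, while a negative result applies only to this dose and hour.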